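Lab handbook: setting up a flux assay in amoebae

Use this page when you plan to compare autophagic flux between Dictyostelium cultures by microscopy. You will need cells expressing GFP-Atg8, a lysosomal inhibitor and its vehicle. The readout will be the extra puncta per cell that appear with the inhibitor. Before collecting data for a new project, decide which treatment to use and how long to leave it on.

1. Pilot several exposures in wild type and the atg1 knockout, both expressing GFP-Atg8. The knockout cannot form autophagosomes, so it reveals responses that wild type alone would pass off as flux.
2. Begin with 1.5 hours of 1 μM concanamycin B, or one hour of EDTA-free protease inhibitor cocktail at 2.5 times the recommended concentration. Two hours of the concanamycin clearly blocks flux but also mildly changes knockout counts.
3. Subtract vehicle counts in independent repeats, because the drug-induced change is what matters. Keep an exposure where wild type accumulates measurably and the knockout barely responds.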